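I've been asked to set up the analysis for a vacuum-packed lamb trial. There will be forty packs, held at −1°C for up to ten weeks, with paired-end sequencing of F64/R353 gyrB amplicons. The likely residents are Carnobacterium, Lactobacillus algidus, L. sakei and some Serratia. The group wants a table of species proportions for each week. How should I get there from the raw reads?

My instinct is to tidy away everything off target and then take percentages. But that means describing a whole from what survives a cut, which only works if the offcuts resemble the rest. Retinal flat mounts come to mind. Dissection takes away the rim, where cells are sparse, so even flawless counting gives too high a density and too low a total.

My offcuts would be parE, the paralogue these primers also pick up in Firmicutes, and it is far from evenly spread. It makes up 70–95% of Carnobacterium reads, about 80% for L. algidus, 30% for L. sakei and none for Serratia. I would undercount the first two severalfold, and might report an L. sakei takeover that never happened.

So parE stays in. I'll extract both genes from several genomes per species, trim them to the amplicon, and assign against them together. Each proportion will be a species' gyrB plus parE reads over the sample's total of both. It feels like double counting, but in practice parE-rich species still come out slightly low, so I won't halve them. I'll add a mock community to check the table.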